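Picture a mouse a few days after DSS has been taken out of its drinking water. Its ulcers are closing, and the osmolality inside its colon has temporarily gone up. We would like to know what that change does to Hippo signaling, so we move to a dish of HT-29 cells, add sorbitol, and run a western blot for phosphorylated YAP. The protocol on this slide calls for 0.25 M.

Cross that out and write 0.1 M for 20 minutes, which matches this colon's rise of roughly 100 mOsm/kg. You cannot extrapolate down from a stronger dose, because the response changes sign. At 0.2 M or above, YAP gains inhibitory phosphate. At 0.1 M, it loses phosphate and its target genes rise, through OXSR1 and apparently without NLK. Our slide would therefore model the opposite response. This rests on little evidence, and not every lab sees it, so titrate from zero to 0.4 M in your own cells.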